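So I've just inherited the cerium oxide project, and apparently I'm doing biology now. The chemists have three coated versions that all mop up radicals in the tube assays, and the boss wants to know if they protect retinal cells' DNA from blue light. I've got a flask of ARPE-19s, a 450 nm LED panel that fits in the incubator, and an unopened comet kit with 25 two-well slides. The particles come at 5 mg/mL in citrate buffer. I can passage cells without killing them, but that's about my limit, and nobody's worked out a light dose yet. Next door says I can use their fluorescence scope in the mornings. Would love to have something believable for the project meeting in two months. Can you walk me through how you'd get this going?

Find the light dose first, and borrow someone experienced for your first comet run.

1. Weeks 1 and 2: freeze backup cells, then practise on untreated and peroxide-treated cells (100 µM, ten minutes, on ice), using three slides.

2. Weeks 3 and 4: borrow a power meter and try roughly 10, 30 and 60 J/cm² in phenol-red-free medium against foil-wrapped controls, checking for warming. Use four slides, seeking clear damage with over 80% viability.

3. Weeks 5 to 7: pretreat overnight at about 25 µg/mL, checking viability and clumping, then wash. Compare each coating and matched citrate buffer, light and dark, plus peroxide. Three independent runs take fifteen slides, leaving three spare. Some radical scavengers damage DNA themselves, hiding protection. Yours may not, so check the first run's dark wells and dilute any particles scoring clearly above citrate.

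Harvest immediately and keep cells cold, because breaks repair quickly. Dried slides keep for morning imaging. Score 50 comets per well, blinded.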